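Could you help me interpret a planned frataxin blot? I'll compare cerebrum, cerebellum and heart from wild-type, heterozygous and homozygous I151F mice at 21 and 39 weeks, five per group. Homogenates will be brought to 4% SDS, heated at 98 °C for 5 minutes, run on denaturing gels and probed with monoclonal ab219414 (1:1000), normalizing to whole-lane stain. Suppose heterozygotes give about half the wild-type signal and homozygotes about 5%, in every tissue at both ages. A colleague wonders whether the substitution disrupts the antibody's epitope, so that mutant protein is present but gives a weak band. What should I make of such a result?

Heating in SDS unfolds frataxin, so altered folding should not hide the epitope. The substitution would have to affect the short sequence that the antibody recognises. Such a sequence covers roughly a tenth or less of the mature protein, and this exchange of hydrophobic residues would also have to cut the signal twentyfold. That is possible but unlikely. The heterozygotes cannot settle it, since absent and undetectable mutant protein both predict about half the signal. However, I151F corresponds to human I154F, a core substitution that impairs stability and maturation, making real depletion the expected outcome.

Handling could also mislead if aggregated mutant protein were discarded. Heating homogenates in 4% SDS should dissolve most such material, provided no pellet is removed beforehand. Neither boiling nor transfer should selectively lose 95% of a small protein differing by one residue, and whole-lane staining is independent of the substitution.

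The result is best read as real frataxin depletion, to about half of normal in heterozygotes and roughly 5% in homozygotes, across these tissues at both ages. Blotting equal amounts of recombinant wild-type and I151F protein would answer the colleague directly, and comparable bands are the likely outcome.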